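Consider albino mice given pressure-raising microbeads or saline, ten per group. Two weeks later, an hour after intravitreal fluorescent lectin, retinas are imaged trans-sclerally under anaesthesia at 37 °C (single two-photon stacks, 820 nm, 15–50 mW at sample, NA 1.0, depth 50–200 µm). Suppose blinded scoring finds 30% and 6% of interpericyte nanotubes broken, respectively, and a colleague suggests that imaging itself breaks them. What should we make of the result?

For this result to be wrong despite a reassuring saline group, some step would have to break or hide nanotubes preferentially in hypertensive eyes. Both groups receive the same lectin injection, anaesthesia and illumination, so damage independent of pressure can account for no more than about the 6% seen in controls. It cannot supply the extra 24 percentage points.

What the controls cannot see is an interaction, in which pressure leaves nanotubes intact but fragile and the laser then severs them. To explain the whole difference, one stack would have to break about a quarter of the nanotubes in hypertensive eyes while sparing nearly all normal ones. Two-photon excitation can damage labelled structures, but these conditions make that scale unlikely. Each nanotube is in focus only briefly, 15–50 mW at 820 nm is ordinary for imaging in living tissue, and scleral scattering reduces the power reaching the focus. Albino eyes also lack melanin, the absorber most likely to cause local heating. Damage would additionally have to produce a visible gap within the few frames in which each nanotube is recorded.

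Blinding would also miss an optical difference, if poorer labelling or transmission made intact nanotubes look interrupted in treated eyes. However, the trans-scleral path bypasses the cornea and anterior chamber, where clouding and beads would interfere most, and nothing given suggests a loss of signal large enough to produce a fivefold difference.

The result is best read as a real increase in broken nanotubes with microbead-induced hypertension, from 6% to 30%. Imaging might contribute a little to either figure, but is an unlikely explanation for the gap. Scoring fixed retinas that were never scanned would address the colleague's suggestion directly, though the conclusion is reasonable as it stands.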